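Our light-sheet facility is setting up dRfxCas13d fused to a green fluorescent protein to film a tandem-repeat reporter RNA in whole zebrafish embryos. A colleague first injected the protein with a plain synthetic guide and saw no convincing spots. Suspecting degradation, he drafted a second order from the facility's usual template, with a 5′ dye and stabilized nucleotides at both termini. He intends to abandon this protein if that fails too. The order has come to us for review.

Most people would first protect both ends and add the dye wherever synthesis is easiest. That habit suits Cas9, but Cas13 must recognize a direct repeat at one end of its guide. RfxCas13d guides run 5′-repeat-spacer-3′, so this order loads chemistry onto the repeat. Another blank movie would say little about the protein.

Rewrite the order with a native 5′ repeat and 2′-O-methyl phosphorothioate on the last three spacer nucleotides at the 3′ end. This placement can make dRfxCas13d label a target that it misses with plain guides. Omit the dye, since the protein supplies the image. If a tracer is essential, attach it at the 3′ end and pilot that version separately.

Compare the new guide with plain and non-targeting ones, score nuclear puncta in the protein channel while ignoring nucleoli, and confirm by single-molecule FISH. If spots are faint, try more dRfxCas13d.

The warning about repeat dyes comes from PspCas13b, whose orientation is opposite. Harm in RfxCas13d is an inference, testable by including his original design.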